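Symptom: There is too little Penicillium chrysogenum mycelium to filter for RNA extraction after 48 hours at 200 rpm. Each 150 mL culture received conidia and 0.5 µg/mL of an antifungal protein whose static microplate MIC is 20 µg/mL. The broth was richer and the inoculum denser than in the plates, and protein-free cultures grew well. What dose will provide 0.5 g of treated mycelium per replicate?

Likely cause: Your dose, MIC/40, is too high for this format. In strongly shaken cultures, an antifungal protein can block growth at about MIC/60 and allow only a twentieth of normal biomass at about MIC/130. Rich broth and dense inocula are not reliable protection. These ratios come from limited evidence, so find your own working dose.

Fix: Keep the flasks, volume, speed, broth, inoculum and harvest time unchanged. Prepare twofold dilutions from 1.25 down to about 0.02 µg/mL, plus a protein-free flask, and go lower if no treated culture grows. Weigh the mycelium and pick a concentration that repeatedly gives partial growth. Divide 0.5 g by its yield and round up. For example, 0.08 g per flask would require seven flasks per replicate. Check that the main run reproduces the pilot's treated-to-control ratio, and remember that severely stunted cultures may differ in expression partly through delayed development.

Alternative: If you want the immediate transcriptional response, grow cultures untreated for two days, then try 5 µg/mL for one to three hours. This does not substitute for continuous exposure.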